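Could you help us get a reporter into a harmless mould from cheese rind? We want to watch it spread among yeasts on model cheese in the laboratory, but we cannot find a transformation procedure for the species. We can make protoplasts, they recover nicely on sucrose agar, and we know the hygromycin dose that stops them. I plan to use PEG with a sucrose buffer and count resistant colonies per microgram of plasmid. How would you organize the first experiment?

Compare three buffer sugars by the transformants they produce before committing to sucrose. The sugar present during DNA and PEG treatment can make or break the procedure, and the best one for recovery can be almost useless there.

Prepare separate mannitol, sorbitol and sucrose buffers at 200 g/L, each containing 50 mM Tris-HCl (pH 8.0) and 50 mM calcium chloride. Keep mannitol in the comparison even though it needs warming and may crystallize. In each buffer, make 20%, 40% and 60% PEG4000. Run all nine pairings three times, because a poor PEG level can conceal a good sugar. Use equal DNA, one protoplast batch and the same selective agar throughout.

Add sucrose at 1.10 M, about 376 g/L, to match the molarity of the other two. Take the highest-yielding condition forward, and confirm lines against the wild type by PCR and fluorescence after six subcultures.

Mannitol with 40% PEG can be decisive in Ilyonectria, but that evidence is narrow. Many fungi do well in sorbitol or sucrose, and yours might too.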